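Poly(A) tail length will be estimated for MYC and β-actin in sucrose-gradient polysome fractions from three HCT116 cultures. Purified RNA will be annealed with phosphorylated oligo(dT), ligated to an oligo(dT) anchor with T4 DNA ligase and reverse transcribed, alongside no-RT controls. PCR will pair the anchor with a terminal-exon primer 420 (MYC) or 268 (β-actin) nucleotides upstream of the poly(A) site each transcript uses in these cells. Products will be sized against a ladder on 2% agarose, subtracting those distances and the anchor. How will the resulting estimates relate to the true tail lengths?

A wrong length with clean no-RT controls would have to arise from genuine cDNA, so the question is whether anything besides the tail changes product size. Alternative isoforms could do so, because sequence between the primer and a more distant cleavage site would be counted as poly(A). However, both primers lie in terminal exons, making upstream splicing irrelevant, and the distances refer to the sites used in these cells. A second site would need substantial use to mislead, and nothing here suggests that. Cleavage heterogeneity of a few nucleotides is below the gel's resolution.

The other step invisible to those controls is anchor placement. If the anchor primed anywhere along a bare tail, products would be too short. Here, phosphorylated oligo(dT) first fills the tail, and ligation joins the anchor at its distal end. T4 DNA ligase can join these oligonucleotides on poly(A), so with saturating oligo(dT) added before the anchor, internal priming should be a minority contribution. PCR will somewhat favour shorter products, but the fixed 268 or 420 nucleotides moderate their proportional advantage.

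The estimates should therefore approximate the true tail lengths, to within roughly a few tens of nucleotides, with a modest bias towards shorter tails. Each transcript should give a smear, with a 100-nucleotide tail appearing near 520 bp for MYC or 368 bp for β-actin, plus the anchor. Very short tails will be poorly distinguished, but substantial shifts between polysome fractions should be real.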